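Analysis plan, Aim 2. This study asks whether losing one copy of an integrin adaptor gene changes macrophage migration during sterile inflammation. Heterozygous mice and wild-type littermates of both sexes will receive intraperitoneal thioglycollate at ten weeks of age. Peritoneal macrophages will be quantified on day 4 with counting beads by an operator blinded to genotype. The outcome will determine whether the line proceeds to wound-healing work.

We will provoke macrophage exit on day 4, randomizing each genotype to intraperitoneal lipopolysaccharide (LPS) or vehicle four hours before lavage. Accumulation alone can mask impaired migration, possibly because arrival and departure slow together. Provided wild-type counts clearly drop, we will estimate the genotype-by-treatment interaction on log counts. A smaller proportional drop in heterozygotes will suggest defective exit. Regardless of counts, LPS-naive macrophages will undergo transwell testing with and without MCP-1. Migration will be declared normal only if both assays' confidence intervals fall within prespecified equivalence margins.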